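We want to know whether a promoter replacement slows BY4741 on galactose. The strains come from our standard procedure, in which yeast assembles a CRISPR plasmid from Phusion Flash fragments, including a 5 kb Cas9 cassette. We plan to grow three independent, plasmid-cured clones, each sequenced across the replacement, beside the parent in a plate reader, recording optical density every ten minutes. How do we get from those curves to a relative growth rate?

The clones have already been sequenced across the edit, and that settles how to treat them. Polymerase choice matters when yeast is assembling the plasmid and the proportion of edited colonies counts, since Phusion-made Cas9 can assemble poorly and incomplete plasmids still support growth on selection. That proportion appears nowhere in the growth rate of a confirmed clone, so the ordinary analysis applies.

In exponential growth, biomass N increases in proportion to itself:

dN/dt = μN, so N(t) = N₀ exp(μt).

Within the reader's linear range, optical density minus the medium blank is proportional to N. Calling this corrected reading x gives:

ln x(t) = ln x₀ + μt.

The slope is therefore the growth rate, while the inoculum size affects only the intercept. The procedure follows from this.

1. Preculture the three clones and the parent under identical conditions, then dilute them into galactose medium at the same low density.

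2. Distribute replicate wells across the plate, include medium-only wells, and record growth at 30 °C with shaking.

3. Subtract the blank and plot the natural logarithm of each corrected reading against time.

4. Select the straight stretch after the lag and before growth slows, using the same rule for every well, and fit its slope. The doubling time is ln 2 / μ.

5. Average the replicate wells for each strain, then calculate R = μ(clone) / μ(parent) within that plate.

6. Repeat with fresh cultures on separate days. Treat clones and days as the sources of replication, with wells as technical repeats, and calculate a confidence interval for the mean R.

Report each clone's ratio along with that mean. If the clones agree and the interval lies below one, conclude that the replacement slows growth on galactose.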